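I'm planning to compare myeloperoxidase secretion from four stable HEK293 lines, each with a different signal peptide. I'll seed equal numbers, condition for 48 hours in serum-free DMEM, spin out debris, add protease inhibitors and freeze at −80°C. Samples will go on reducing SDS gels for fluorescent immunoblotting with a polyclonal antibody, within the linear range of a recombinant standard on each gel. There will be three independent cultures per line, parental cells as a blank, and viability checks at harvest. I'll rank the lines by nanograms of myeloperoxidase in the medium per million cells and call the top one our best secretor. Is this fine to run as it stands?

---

Will there be enough protein to see? Suppose a line secretes 0.1 to 1 picogram per cell per day. A million cells in one millilitre would give 200 to 2,000 nanograms in 48 hours. A 20 microlitre load then holds 4 to 40 nanograms, which suits a fluorescent blot. Your standard will show whether a weaker line falls below range.

Could processing distort the signal? Myeloperoxidase is mostly secreted as a precursor of about 90 kilodaltons, while the mature heavy chain runs near 60. A polyclonal antibody should see both, and the gel separates them. The signal peptide is removed, so all four lines should release essentially the same protein. Incomplete heme loading matters little because you are measuring mass.

Could protein vanish from the medium? Myeloperoxidase is cationic and can stick to cells and plastic. That may lower absolute yields. But the protein, surfaces and seeding density are matched, so I would expect the order to hold.

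Could dead cells supply a false signal? Suppose the cells hold one day's output and 5% lyse. That adds only about 2.5% to two days of secretion. A line would need heavy retention or substantial death to change much, and your viability checks cover the latter. Dividing by cell number handles modest growth differences.

Does the conclusion match the measurement? Stable lines can differ severalfold in expression through copy number and integration site. That would matter if you claimed the winning signal peptide was intrinsically best. You propose to name the line that delivers the most protein per cell, and those differences are a legitimate part of its performance.

I am fairly confident this is fine for choosing your best secreting line. Run it as planned.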